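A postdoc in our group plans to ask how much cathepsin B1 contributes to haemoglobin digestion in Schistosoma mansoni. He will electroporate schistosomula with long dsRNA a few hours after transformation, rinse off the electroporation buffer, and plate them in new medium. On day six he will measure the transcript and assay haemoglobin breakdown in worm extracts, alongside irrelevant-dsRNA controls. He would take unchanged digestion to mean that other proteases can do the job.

His rinse removes the dsRNA that strong knockdown requires. Gut transcripts hardly fall after pulsing and washing, so digestion could look normal with the protease still present. He should leave out the pulse and keep the worms in 30 µg/ml dsRNA for six days, which should eliminate over three quarters of the message. Since not every lab sees the same outcome, he should compare both protocols by qPCR in two batches, each with its control. If soaking lowers the transcript enough and does at least as well, he should use soaked worms for the digestion assay.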